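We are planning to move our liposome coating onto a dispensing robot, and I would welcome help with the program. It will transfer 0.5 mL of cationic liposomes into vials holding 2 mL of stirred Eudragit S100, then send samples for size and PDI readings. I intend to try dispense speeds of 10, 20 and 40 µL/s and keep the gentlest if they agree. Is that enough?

Those speeds could agree simply because all three are slow. In equal-volume bench coating of glycocholate-containing DPPC, cholesterol and stearylamine liposomes with S100, 250 µL/s gives smaller, more uniform particles. Your volume ratio differs, so divide one batch among 10 µL/s, 250 µL/s and a single quick injection, each in triplicate. Compare size and PDI against uncoated liposomes. For stubborn aggregation, vary polymer downward as well as upward, since scarcity causes clumps but more can fail to help. Program 250 µL/s into strongly stirred excess polymer, and disregard speed only if neither fast option helps.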